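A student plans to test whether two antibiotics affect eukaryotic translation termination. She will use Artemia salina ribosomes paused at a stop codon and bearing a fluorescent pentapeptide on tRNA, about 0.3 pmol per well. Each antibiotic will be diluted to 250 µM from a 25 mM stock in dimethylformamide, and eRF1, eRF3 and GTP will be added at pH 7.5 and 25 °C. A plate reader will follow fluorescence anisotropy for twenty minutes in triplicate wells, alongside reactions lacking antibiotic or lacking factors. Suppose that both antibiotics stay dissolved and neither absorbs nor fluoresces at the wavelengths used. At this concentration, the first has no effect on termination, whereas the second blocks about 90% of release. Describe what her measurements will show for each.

Anisotropy reports how far a fluorophore rotates between excitation and emission. A pentapeptide held on tRNA in a ribosome rotates slowly and gives a high value. Once eRF1 and eRF3 trigger hydrolysis and the peptide leaves, it tumbles quickly and gives a low one. The signal therefore tracks the fraction released, approximately linearly if brightness changes little. In a typical small well, 0.3 pmol is roughly 5 to 15 nM, which is adequate for a bright dye.

Peptide could also escape without termination, through spontaneous hydrolysis of its ester bond, and this could disguise inhibition. However, it would have to release a substantial fraction within twenty minutes, and ribosome-bound peptidyl-tRNA is much more stable than that at pH 7.5 and 25 °C. The wells lacking factors measure this background and show what complete inhibition would look like.

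The solvent could in principle make an inactive drug look inhibitory. The hundredfold dilution leaves 1% dimethylformamide, which is unlikely to impair termination much or change viscosity appreciably. Matching it in the controls is sensible, but it would not plausibly mimic a 90% block. Precipitation and optical interference are excluded by the stated conditions, and antibiotic molecules are too small for simple binding to make free peptide tumble like a ribosome.

The measurements should thus reflect the true activities. With the first antibiotic, anisotropy will fall from its high starting value towards a low plateau, essentially overlapping the reaction without antibiotic. With the second, it will stay high and close to the trace lacking factors, showing about a tenth of the control's factor-dependent drop. If the drug slows release rather than stopping it, that trace will continue to drift down, and the 90% inhibition will be clearest in the initial rates.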